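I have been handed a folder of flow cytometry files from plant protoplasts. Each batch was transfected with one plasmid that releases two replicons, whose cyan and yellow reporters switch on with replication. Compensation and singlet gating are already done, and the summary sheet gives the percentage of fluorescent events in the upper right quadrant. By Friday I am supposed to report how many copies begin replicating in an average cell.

Can that quadrant be enough? A low percentage could mean few founders, or many founders mostly of one colour. The shared plasmid only assures me of equal arrival, and assuming equal starts could cost me half the true value.

So I need cyan-only (C), yellow-only (Y) and double (B) counts from every batch. Treating founders as independent and Poisson, I get λc = ln(1 + B/Y) and λy = ln(1 + B/C). I will report their sum, λ, alongside the cyan share, λc/λ. The summary sheet alone supports only a lower bound.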